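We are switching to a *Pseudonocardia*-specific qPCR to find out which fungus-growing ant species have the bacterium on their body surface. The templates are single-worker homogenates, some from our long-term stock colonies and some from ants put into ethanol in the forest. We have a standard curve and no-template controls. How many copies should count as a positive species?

Copy number cannot tell you where the bacterium lived or when it arrived. Stock colonies can gain *Pseudonocardia* that wild ants lack, even though *Acromyrmex* holds on to its original strains. Forest homogenates include the gut, where several lineages house close relatives of the surface bacteria.

Treat both template sets as inconclusive. Dissect remaining forest workers from several colonies per species, and assay propleural plates and guts separately against extraction blanks and a known wild carrier. Call a species positive only when its forest plates amplify consistently. Well-sampled negative plates override positive stocks.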